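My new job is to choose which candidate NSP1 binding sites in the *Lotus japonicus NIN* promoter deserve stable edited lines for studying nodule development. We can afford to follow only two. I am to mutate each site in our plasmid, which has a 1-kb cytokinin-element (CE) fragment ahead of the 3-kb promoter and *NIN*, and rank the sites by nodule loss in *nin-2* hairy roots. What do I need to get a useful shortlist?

That CE fragment is only 1 kb long. It rescues, yet mutating another promoter motif, PACE, seems to stop nodulation on that backbone, going by photographs alone. With 5 kb of CE, nodules form despite mutated PACE. NSP1 sites may or may not behave likewise, but I could waste both lines on requirements created by trimming. I will count total and infected nodules separately, and check promising sites, intact and mutated, at both lengths in one batch. I will base the shortlist on the 5-kb results only.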